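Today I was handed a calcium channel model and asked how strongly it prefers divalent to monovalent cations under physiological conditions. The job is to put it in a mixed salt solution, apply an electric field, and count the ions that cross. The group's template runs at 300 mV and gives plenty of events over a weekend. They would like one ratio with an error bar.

First I must bring the effective voltage down to about 100 mV or less, calculating it as charge-scaling factor × input field × box height. Raising the voltage changes the ratio along with the counts, and even 200 mV can erase a simulated calcium preference of tens to one. The template could give me a precise answer that is more than tenfold too low. I will collect events through longer runs and replicates instead. Thresholds are poorly mapped across channels, so I will check a second voltage and keep each ratio separate.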